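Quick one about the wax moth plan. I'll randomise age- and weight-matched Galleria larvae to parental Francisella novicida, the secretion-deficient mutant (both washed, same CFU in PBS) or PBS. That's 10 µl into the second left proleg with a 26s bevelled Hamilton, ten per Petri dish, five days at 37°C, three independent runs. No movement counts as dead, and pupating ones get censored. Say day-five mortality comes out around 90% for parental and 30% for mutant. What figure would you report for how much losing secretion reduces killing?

Both infected groups receive the same wound, fluid volume and five days at 37°C, so handling cannot readily create the gap between them. Shared background deaths do not cancel exactly in a ratio, however, because they make up more of the mutant's 30% than of the parent's 90%. If those deaths occur independently at a frequency b, infection-attributable mortality is (observed − b)/(1 − b), and the relative reduction becomes 0.60/(0.90 − b).

With no background, the reduction is 67%. It rises to 71% with 5% background and 75% with 10%. Background would have to reach about 20–30% to change the interpretation to a mutant that hardly kills at all. Healthy larvae ordinarily tolerate a 10 µl proleg injection and this temperature well, with losses of roughly 0–10%, and the PBS group measures exactly this. The likely error is small and slightly understates the attenuation.

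Censoring could also differ between groups, since healthier larvae are more likely to survive long enough to pupate. Simply removing them from the denominator would inflate mortality, especially for the mutant. Kaplan–Meier estimates retain their time at risk, and a few pupations would not materially alter a gap this wide. Washing and matching CFU already deal with differences in medium carryover and dose.

The figure to report is about a two-thirds reduction in day-five mortality, from 90% to 30%, which is 60 percentage points or a risk ratio of 0.33. With 30 larvae per group and little censoring, a rough 95% interval for the relative reduction is 40–80%, ignoring variation between runs. The PBS mortality and survival curves should appear alongside it, and no correction is needed if PBS deaths are near zero, as expected. The figure applies to this dose and day, since the mutant may partly delay killing.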